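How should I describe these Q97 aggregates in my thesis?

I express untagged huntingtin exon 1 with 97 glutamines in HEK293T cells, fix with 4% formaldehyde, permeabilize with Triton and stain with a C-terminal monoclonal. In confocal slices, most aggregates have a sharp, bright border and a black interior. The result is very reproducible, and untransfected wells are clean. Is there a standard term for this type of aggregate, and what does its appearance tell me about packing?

Best answer: For now, write "the C-terminal epitope was detected at the inclusion rim," and add that this appearance is known to vary with the clone. It proves neither that the center is empty nor that it is packed too tightly for IgG. An inclusion that looks hollow with one monoclonal can look solid with another, and repeating the same stain will never reveal that.

To say more, you need two antibodies on the same cells.

Start by confirming your precise epitope. C-terminal antibodies usually mark borders and diffuse protein, as do those against the mixed sequence separating the proline repeats. The partner you want binds the pure proline repeats, since that class can label interiors. Keep your present antibody too, because repeat binders overlook some aggregates and much of the soluble pool.

Choose different host species and double-label, keeping your untransfected control. Do not add antigen retrieval, as it may change the very difference you are examining.

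Test several repeat clones. One that works on a short glutamine tract can stain poorly on a long one, which makes a lone negative at Q97 weak evidence.

Next, find the aggregates in both channels, including those visible in just one. Run an intensity profile through each center and classify it, per antibody, as ringed, filled or unlabeled.

Where the repeat antibody lights up your black interior, a blanket barrier to IgG is improbable, and you can report differing epitope availability at rim and core. Where every clone gives a border, you cannot separate limited penetration from masked or lost epitopes. Adding GFP would show whether protein is there, but would not test antibody entry.

Finally, avoid treating strong repeat staining as a special fold or as more protein. Crowded epitopes probably just let both antibody arms hold on. The evidence for these patterns is mostly qualitative, and their molecular cause is unknown.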